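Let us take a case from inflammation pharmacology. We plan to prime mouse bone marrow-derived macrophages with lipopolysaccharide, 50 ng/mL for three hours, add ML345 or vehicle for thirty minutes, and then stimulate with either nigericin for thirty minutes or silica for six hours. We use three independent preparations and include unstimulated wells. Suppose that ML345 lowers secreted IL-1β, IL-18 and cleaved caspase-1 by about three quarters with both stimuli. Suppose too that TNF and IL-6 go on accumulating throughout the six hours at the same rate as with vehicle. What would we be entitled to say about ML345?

The telling detail is that TNF and IL-6 keep accumulating at the normal rate. Whenever a compound lowers cytokine release, we have to ask whether it has simply injured the cells, since dead or failing macrophages might also release less IL-1β. The amounts of TNF and IL-6 at a single time would offer little reassurance, because much could have been made during priming, before the drug arrived. Continued accumulation, however, requires living cells that are still synthesising and secreting protein.

To explain a fall of three quarters, toxicity would have to disable most of the responding macrophages, and we would then see the TNF and IL-6 curves flatten relative to vehicle. They hold up for six hours, far longer than the single hour of drug exposure in the nigericin experiment. Toxicity therefore does not account for the result, and neither does a general block of protein secretion.

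We can now read the other measurements directly. ML345 was added after three hours of lipopolysaccharide, when NLRP3 and pro-IL-1β had already been induced, which points to an effect on activation. IL-18 supports this, as its precursor is largely present without priming. The fall in cleaved caspase-1 ties the two cytokines to the protease that matures them both. Finally, nigericin drives potassium efflux directly, whereas silica must be engulfed and damage lysosomes, so their equal sensitivity points to a step that the two routes share.

We are entitled to say that ML345 inhibits NLRP3 inflammasome activation in primed mouse macrophages, reducing IL-1β, IL-18 and cleaved caspase-1 release by about 75% with two distinct stimuli while sparing TNF and IL-6 production. Its action lies at or upstream of caspase-1 activation, and identifying the protein it binds would be the next stage of the work.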